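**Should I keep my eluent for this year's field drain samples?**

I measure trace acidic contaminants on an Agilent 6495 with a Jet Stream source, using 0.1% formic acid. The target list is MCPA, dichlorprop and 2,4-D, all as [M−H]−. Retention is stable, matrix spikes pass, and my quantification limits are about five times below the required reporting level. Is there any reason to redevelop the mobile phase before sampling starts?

**Best answer:** Keep it and run your samples. Formic acid can be costly on a Jet Stream source when the targets include sartans, most of which can give around ten times more [M+H]+ signal with 1 mM ammonium fluoride. Your list consists entirely of phenoxy acid herbicides in negative mode. For that class, expect the two additives to differ by only a few tens of percent, which would change no decision when you already have a fivefold margin. Carry on with your normal calibration, blanks and matrix spikes.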